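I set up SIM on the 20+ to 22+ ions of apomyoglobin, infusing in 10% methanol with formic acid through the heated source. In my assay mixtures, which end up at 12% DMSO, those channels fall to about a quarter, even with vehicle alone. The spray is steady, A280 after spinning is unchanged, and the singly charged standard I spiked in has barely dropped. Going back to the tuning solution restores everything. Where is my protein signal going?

Most likely it's going into lower charge states that you aren't monitoring. In a heated source, roughly 5 to 15% DMSO can lower the charge even of an acid-unfolded protein, possibly by compacting it in the droplets. At 12%, I'd expect a drop of two or three charges, enough to leave your channels on the envelope's tail. Your A280 argues against precipitation, and the steady standard argues against general suppression.

Take full scans from about m/z 500 to 2,500 with and without vehicle, and compare the summed protein signal. Look first around 16+ to 18+ (m/z 1,060.5, 998.2 and 942.8). The effect varies between labs and DMSO can also supercharge, so check both sides of your channels.

If the total is similar, quantify from the whole envelope, or move the SIM to the four or five adjacent states with the greatest summed intensity. Tune and calibrate in 12% DMSO, and hold that percentage constant in every sample.

If the total has fallen too, look for DMSO adducts at multiples of 78 Da, about 3.7 m/z apart on the 21+. A little more desolvation heat or in-source voltage should remove them. Failing that, wash the DMSO away on a short C4 trap, which should let you keep channels close to your original ones.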